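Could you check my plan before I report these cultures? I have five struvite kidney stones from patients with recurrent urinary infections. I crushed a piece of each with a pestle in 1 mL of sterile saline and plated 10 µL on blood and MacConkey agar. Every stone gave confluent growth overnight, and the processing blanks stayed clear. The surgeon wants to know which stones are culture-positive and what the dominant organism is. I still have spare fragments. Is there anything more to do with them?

You can leave the spares and report all five as positive. Crushing technique matters when a stone holds few survivors, often after antibiotics. With 10 µL plated, one colony represents 100 CFU/mL, so organisms left inside coarse grit can mean a blank plate, and brief bead beating is then preferable. Your confluent plates put every stone far above that limit, and releasing more cells would change none of the calls. Streak for single colonies, identify the dominant organism from each stone, and run your usual susceptibility tests.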